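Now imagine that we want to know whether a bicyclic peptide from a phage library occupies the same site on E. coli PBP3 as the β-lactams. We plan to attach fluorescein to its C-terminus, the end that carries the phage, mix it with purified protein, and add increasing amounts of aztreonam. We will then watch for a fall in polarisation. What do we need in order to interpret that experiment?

Above all, we need tracer that is bound before the drug arrives. If hardly any is bound, polarisation has nowhere to fall, and you might mistake a flat line for separate sites.

And you can't count on that tracer. Fluorescein on the phage-fused end can make binding look upwards of a hundredfold weaker than fluorescein on the N-terminus. We know this of one PBP3 peptide, which hardly makes a rule about ends. Perhaps the dye gets in the way, but the cause is unsettled.

So make both conjugates, titrate PBP3 against them in the same assay, and take the better one. If both seem feeble, test the unlabelled peptide by surface plasmon resonance before giving up. Tight binding there tells you to redesign the label.

Then choose a protein concentration that gives a clear signal short of saturation, and add your aztreonam. Dose-dependent displacement supports a shared site, though interference can also be indirect. Draw no conclusion about sites until you have shown that your tracer binds without the drug.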